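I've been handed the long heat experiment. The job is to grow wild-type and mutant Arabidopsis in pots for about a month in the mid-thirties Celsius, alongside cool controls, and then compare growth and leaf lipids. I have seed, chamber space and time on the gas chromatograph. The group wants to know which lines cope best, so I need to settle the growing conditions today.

My first instinct is to turn up the heat and water generously, but that also changes how fast the leaves lose water. Vapor pressure deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), for T in °C and RH in percent. Leaving humidity at 60% gives me 2.4 at 36°C, over twice the value at 22°C. Small roots probably can't meet that demand even in wet compost. I could end up calling a line intolerant at a temperature where it would grow in humid air.

So I need at least 80% humidity whenever these plants are above about 32°C. That should allow a month of leaf growth at 36°C, though no seed. I'll put a logger among the pots, add a humidifier if needed, and recheck the temperature. Controls at 22°C and 55% will match the resulting 1.2 kPa.

The threshold is only one lab's experience, so I'll pilot it. Then I'll establish seedlings for a week at 17°C, transfer them, and sample after 25–30 days. Any line that stalls gets a humidity comparison at the same temperature before I judge it.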